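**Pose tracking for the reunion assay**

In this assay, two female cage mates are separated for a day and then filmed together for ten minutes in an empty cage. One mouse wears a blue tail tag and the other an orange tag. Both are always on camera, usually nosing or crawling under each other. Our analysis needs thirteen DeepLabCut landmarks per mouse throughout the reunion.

1. **Create a single-animal project (`multianimal=False`), even though there are two mice.** It predicts every named point. Multi-animal mode loses points during contact, and additional labels barely reduce the loss.
2. **Define 26 parts, one per mouse and landmark.** Names like `blue_neck` and `orange_neck` make the network learn identity from the tags. Join only parts of the same mouse.
3. **Label both mice by tag, with many overlapping poses.** The benefit comes almost entirely from crowded frames.
4. **Add about 200 frames each round.** Stop once held-out accuracy levels off, to avoid wasted effort.
5. **Score unseen contact and non-contact scenes as correct points divided by all ground-truth points.** Require the right mouse and part within a preset distance. Dividing by predictions would overlook dropped points. Compare with multi-animal mode once, since the supporting evidence is slim.
6. **Review jumps and unrealistic body lengths.** Compulsory predictions can land on the wrong spot or body part.
7. **Discard footage from before both mice are in the cage.** The network assigns coordinates to absent animals too.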